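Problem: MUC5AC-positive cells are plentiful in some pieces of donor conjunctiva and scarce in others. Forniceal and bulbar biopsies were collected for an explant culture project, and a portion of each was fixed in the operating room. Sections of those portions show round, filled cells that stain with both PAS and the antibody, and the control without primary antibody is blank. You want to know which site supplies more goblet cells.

Solution: Count the stained cells as usual. Staining becomes misleading after days in culture, when goblet cells can retain old mucin although MUC5AC transcription has stopped. Claims of continued production then need mRNA, full-size protein, and stored and secreted mucin followed over time. Your tissue was fixed at collection, so it shows the goblet cells as they were in the eye. Score several well-spaced sections per biopsy with the site labels hidden, divide positive cells by millimeters of basement membrane, and compare the two sites within each donor.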